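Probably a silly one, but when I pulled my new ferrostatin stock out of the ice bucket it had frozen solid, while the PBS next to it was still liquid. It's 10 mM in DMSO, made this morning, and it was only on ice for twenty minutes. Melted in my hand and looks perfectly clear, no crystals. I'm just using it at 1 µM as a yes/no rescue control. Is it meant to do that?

Yes, that's normal, and your stock is fine. DMSO freezes at about 18.5°C, so it goes solid on ice, in the fridge and sometimes on a chilly bench. PBS freezes slightly below 0°C, so it stays liquid in an ice bucket. One freeze and thaw won't harm ferrostatin, and a clear solution without crystals is ready to use.

Give the tube a quick vortex and spin, and keep it at room temperature, out of bright light, while you work. Split the rest into small aliquots and store them in the dark at -20°C, or at -80°C if you want to keep them for months. Let each one warm up before opening, since DMSO picks up water from the air.

Getting to 1 µM means a 1:10,000 dilution, which is easiest in two steps. Add 2 µL of stock to 998 µL of warm medium to make 20 µM, then use that at 1:20, for example 5 µL in a final well volume of 100 µL. Make this dilution fresh on the day. The ferrostatin contributes only 0.01% DMSO, so just match the total, including any from your inducer, in the vehicle wells.

For the rescue, add it with the inducer or 30 to 60 minutes beforehand, and leave it in for the whole treatment.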